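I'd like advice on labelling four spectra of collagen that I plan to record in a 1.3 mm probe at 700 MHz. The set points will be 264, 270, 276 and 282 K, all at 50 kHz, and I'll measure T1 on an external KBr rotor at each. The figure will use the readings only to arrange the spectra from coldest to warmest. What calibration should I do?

Bromine relaxation speeds up as KBr warms, which is how T1 becomes a temperature reading. In this kind of probe and range, it can differ from the shift thermometer by about 10 K and give a larger span. Labs get different results, so anyone needing actual temperatures or slopes should compare both on their own probe. Your figure needs only an order, which survives an offset or a stretched scale. Let each point equilibrate, measure T1 as planned, and arrange the spectra from longest KBr T1 to shortest.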